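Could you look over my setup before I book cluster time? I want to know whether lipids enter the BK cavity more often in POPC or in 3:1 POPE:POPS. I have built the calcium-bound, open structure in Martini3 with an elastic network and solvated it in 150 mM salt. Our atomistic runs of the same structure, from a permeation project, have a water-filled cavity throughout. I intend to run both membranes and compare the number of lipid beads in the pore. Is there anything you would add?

The usual approach is to solvate the structure and compare membranes directly, and its weakness is that Martini3 with an elastic network can keep a pore wet when it ought to dry. That matters for calcium-free BK, which usually narrows and loses water in atomistic simulations. Retained water can then govern both lipid entry and the apparent effect of composition, so a second condition with water excluded is needed.

Your channel, however, is calcium-bound and open, and its cavity stays full in your atomistic runs. A wet pore is the state you want, so go ahead as planned.

1. Build both membranes with the same protein model, network, salt and temperature, and equilibrate them normally with the cavity water in place.

2. Prepare several independently built replicas of each, and collect tens of microseconds per membrane, because lipids exchange slowly.

3. Align the frames on the pore. Define a cylinder of 1 nm radius running 2 nm from the innermost filter residue toward the cytoplasm.

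4. Within it, count water beads, headgroup beads, tail beads and distinct lipid molecules. Separate counts let you distinguish a visiting headgroup from tails filling the cavity.

5. Multiply bead counts by about four to estimate water molecules or lipid heavy atoms. Compare these with the same cylinder in your atomistic trajectories to confirm that both models describe a similar cavity.

6. Report the difference between membranes, with error bars calculated from the replica means. Describe it as occupancy of the open, hydrated pore. A few headgroups surrounded by water would not establish block.

7. If you want to attribute a difference to charge, add pure POPE. Your present comparison changes the main headgroup as well as introducing an anionic lipid.

Spend any spare allocation on more replicas. Forcing this cavity dry would create a state unrelated to your question.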